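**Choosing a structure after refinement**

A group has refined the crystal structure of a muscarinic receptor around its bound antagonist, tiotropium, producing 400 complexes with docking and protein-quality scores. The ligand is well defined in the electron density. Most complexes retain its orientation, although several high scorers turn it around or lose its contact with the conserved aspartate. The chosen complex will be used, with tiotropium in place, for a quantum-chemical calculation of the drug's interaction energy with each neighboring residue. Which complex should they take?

Most people would first keep the complexes that reproduce the crystal pose and its contacts, then choose a well-scoring one. Here that is correct.

Such filtering causes trouble when the ligand will be deleted and the pocket used to screen other compounds. Pose fidelity does not reliably predict screening performance, so that task calls for clustering interaction fingerprints and benchmarking a member of every cluster, however odd. This group, however, is keeping tiotropium in place and calculating its own interactions. The pose is the very thing being analyzed, and experiment has established it. A reversed ligand would yield energies for an arrangement that the density does not support.

The usual procedure therefore applies.

1. Superimpose each complex on the crystal using the backbone atoms around the binding site.
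2. Without refitting the ligand, calculate its heavy-atom RMSD, the square root of the mean squared distance between corresponding atoms. Allow for symmetry-equivalent atoms.
3. Retain close matches. A limit of 2 Å is conventional for pose recovery, but interaction energies are sensitive to geometry, so prefer considerably closer agreement.
4. Require the contacts seen in the crystal, including the ionic interaction with the aspartate. Reject the reversed poses whatever their scores.
5. Rank the survivors by docking score and protein quality. Inspect the leaders for clashes, strained ligand geometry and side chains that have left the density.
6. Check protonation states and hydrogen positions, then submit the best complex to the calculation. If refinement has made the geometry worse, use the prepared crystal structure.
7. Repeat the calculation on two or three other survivors to see whether small coordinate changes alter the ranking of residues.

There is no need to dock actives and decoys, because the ability to retrieve other molecules has no bearing on this question.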